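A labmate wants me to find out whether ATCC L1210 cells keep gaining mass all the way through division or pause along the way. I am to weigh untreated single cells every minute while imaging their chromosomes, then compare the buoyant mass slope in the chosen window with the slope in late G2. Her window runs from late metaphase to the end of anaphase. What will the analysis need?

The usual approach is to read the raw slope, and its flaw is that it counts mass of every kind. That matters around prophase in this stock, where swelling contributes to a rise that is easily credited to protein synthesis. Interpreting that rise would call for the swelling inhibitor EIPA and a separate translation measurement.

Her window comes later, though, and her question is only whether mass gain pauses. Accumulation nearly stops in late metaphase and anaphase, and it does so even in EIPA. A swelling control would not change the answer, so the raw slope will serve.

I will mark each cell's window from its chromosome images and fit a straight line to the buoyant masses inside it, keeping prophase points out. I will fit late G2 in the same cell and divide the first slope by the second. Since the window is short and individual fits will be noisy, I will summarise the ratios across cells with a confidence interval. I will run untreated cells as planned and report a ratio near zero as a pause in mass accumulation.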